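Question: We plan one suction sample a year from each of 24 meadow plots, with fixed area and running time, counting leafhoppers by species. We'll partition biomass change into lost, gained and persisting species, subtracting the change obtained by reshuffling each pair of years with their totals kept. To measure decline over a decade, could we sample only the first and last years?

Best answer: Uneven effort is the usual concern with a long gap, but your fixed area and running time deal with that.

Before scheduling, notice that your noise estimate spans the very interval you want to study. A baseline containing real change takes that change with it when subtracted. Your shuffle keeps both totals, so if every species falls by 30%, it reproduces the entire biomass loss. On either schedule, you would understate decline.

Get the noise from within each sample. For N individuals, draw k from a Poisson distribution with mean N/2, redrawing if either half would be empty. Put k random individuals in A and the rest in B. Partition A against B, and the reverse, as lag zero, then compare years A with A and B with B. Regress each component on lag, including those controls. That calls for several starting years and at least two year pairs per lag, so keep the annual visits.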